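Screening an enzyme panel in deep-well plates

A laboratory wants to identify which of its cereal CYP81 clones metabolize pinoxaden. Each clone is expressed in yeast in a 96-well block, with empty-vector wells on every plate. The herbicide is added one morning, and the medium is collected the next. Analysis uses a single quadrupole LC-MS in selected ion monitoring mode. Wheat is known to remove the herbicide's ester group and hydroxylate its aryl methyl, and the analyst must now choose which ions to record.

Most people would first record the de-esterified herbicide and the alcohol found in wheat. That choice can make a plate of active enzymes look blank. During a long incubation, a primary alcohol can oxidize to an aldehyde and then a carboxylic acid. Although yeast reduces aldehydes readily, the final oxidation is effectively irreversible and can empty both earlier pools. An ion omitted from the monitoring list cannot be recovered from the data later.

1. Make the acid the main target. Relative to de-esterified pinoxaden, the alcohol adds 15.995 Da, the aldehyde 13.979 Da and the acid 29.974 Da. In positive mode, monitor m/z 317.2, 333.2, 331.2 and, above all, 347.2.
2. Inject the medium and inspect weak signals. The acid peak may be a few to several hundred times smaller than the product peak from an easy substrate.
3. Compare each well with the empty-vector wells. Confirm hits against a standard or by fragmentation on a tandem instrument.
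4. Feed tralkoxydim to a duplicate block to establish which enzymes are functional. Success here does not validate a negative for pinoxaden.
5. Assay negative clones as microsomes, and include in the plate screen any clones previously rejected in microsomes. Either format can miss activity. Where they disagree, match the doses and measure uptake.
6. To examine the route, harvest at 1, 3 and 6 hours, and separately give the alcohol to empty-vector yeast. Acid in the latter test shows that the host can finish the oxidation.

Acid that depends on the P450 supports an initial methyl hydroxylation. It does not establish that the P450 performs every step or that plants accumulate the acid. Specific activities require microsomes with quantified P450. The expectation of acid rests on limited evidence, and other herbicides can persist as alcohols, so retain both channels when adapting the screen.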